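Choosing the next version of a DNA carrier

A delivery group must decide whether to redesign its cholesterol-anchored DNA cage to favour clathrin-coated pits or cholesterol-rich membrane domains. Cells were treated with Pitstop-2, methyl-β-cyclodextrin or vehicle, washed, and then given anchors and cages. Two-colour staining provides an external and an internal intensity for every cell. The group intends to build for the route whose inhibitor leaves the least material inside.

That rule could select the wrong design. Inhibitor pretreatment can reduce attachment, even through synthetic anchors, so expect both intensities to drop. Cyclodextrin might win simply by disturbing cholesterol anchoring.

Subtract background and divide each intensity by its vehicle value. Suspect impaired entry only where the internal ratio lies well below the external one. Because uptake is not proportional to binding, confirm that treated cells contain less than vehicle cells dosed to give equal surface signal. Evidence for this binding loss is narrow, so check your own external readings before committing to a redesign.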